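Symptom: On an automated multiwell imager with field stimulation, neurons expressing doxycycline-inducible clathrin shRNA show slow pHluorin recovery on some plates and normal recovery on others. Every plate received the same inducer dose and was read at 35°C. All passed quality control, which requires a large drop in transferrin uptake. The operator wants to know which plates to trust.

Likely cause: Both sets may be valid, lying on opposite sides of a steep threshold. Transferrin uptake is mostly gone when a quarter of clathrin remains, whereas vesicle retrieval holds up until levels approach an eighth, including at physiological temperature. Plates at either level pass your check.

Remedy:

1. Fix and stain the imaged wells. Divide clathrin signal in shRNA-expressing cells by that in nonexpressing neighbors, after subtracting background.
2. Recalculate recovery as the initial slope of (F − baseline)/(peak − baseline), in percent per second. Automated exponential fits mislead on flat traces.
3. Plot recovery and transferrin uptake against residual clathrin, pooling plates. A shared curve points to depletion depth as the explanation.
4. Fill gaps with daily readings from roughly 70% to at least 90% loss.
5. Confirm slow wells by acid quenching and shRNA-resistant rescue, and check that other endocytic proteins are unchanged.

Prevention: Accept plates by measured protein, and never label normal recovery as independence from transferrin alone. Reports from other groups are mixed, so verify the cutoff on your platform.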